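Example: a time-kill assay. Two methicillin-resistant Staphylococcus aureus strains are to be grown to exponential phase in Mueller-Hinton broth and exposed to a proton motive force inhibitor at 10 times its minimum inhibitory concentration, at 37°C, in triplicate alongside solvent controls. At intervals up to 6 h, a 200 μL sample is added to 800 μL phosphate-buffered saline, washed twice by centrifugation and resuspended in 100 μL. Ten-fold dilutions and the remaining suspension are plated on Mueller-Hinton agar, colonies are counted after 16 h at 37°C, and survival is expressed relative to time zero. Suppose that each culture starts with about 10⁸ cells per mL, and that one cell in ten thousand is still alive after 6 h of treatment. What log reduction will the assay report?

One survivor in ten thousand leaves 10⁴ cells per mL, or about 2,000 in your 200 μL sample, which is comfortably countable. The twofold concentration on resuspension also applies at time zero, so it cancels.

Washing losses might not cancel if the late sample formed a much poorer pellet. However, collapsing the proton motive force generally leaves cells physically intact, so the survivors should pellet with roughly 2 × 10⁷ dead cells. Even twofold worse recovery would add only 0.3 log.

Drug carryover could suppress growth from the undiluted suspension, but the initial fivefold dilution and two washes should take free drug far below its inhibitory concentration before it diffuses into the agar.

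Stressed survivors may also form colonies later than time-zero cells. S. aureus grows quickly on drug-free agar, so a modest lag mainly produces smaller colonies at 16 h. Nine in ten would have to remain invisible to add a whole log, and nothing here suggests that. Rereading the plates the next day would reveal any stragglers.

The assay should report about a 4-log reduction, from 10⁸ to 10⁴ CFU per mL, or 0.01% survival.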